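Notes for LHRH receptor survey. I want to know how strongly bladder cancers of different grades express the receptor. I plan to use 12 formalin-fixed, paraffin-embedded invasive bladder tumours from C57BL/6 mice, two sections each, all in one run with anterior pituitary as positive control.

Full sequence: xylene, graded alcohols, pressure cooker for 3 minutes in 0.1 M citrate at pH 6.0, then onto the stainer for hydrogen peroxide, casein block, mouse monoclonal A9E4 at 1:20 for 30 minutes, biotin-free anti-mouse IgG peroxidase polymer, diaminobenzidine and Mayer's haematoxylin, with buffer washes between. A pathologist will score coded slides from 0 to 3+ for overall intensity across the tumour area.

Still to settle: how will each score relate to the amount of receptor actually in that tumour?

This sequence suits human tissue, where the only mouse IgG on the slide is the primary antibody. Your tumours contain their own mouse IgG in vessels, interstitial fluid, plasma cells and necrotic areas, and much of it remains detectable after fixation and heat retrieval. The anti-mouse polymer will bind it whether or not A9E4 is present. Casein reduces general stickiness but cannot prevent this specific binding, while the peroxide and biotin-free chemistry deal only with endogenous peroxidase and biotin.

To mislead you, the background need only shift a slide by one scoring step. In leaky, inflamed invasive tumours it could easily do so, especially when intensity is judged across the whole tumour area. It may also rise with grade, creating a convincing false trend. The pituitary will not settle this, since it can stain correctly while the tumours stain for another reason.

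As planned, the scores will reflect endogenous IgG plus an unknown contribution from receptor, so they will not reliably rank receptor abundance, and a receptor-negative tumour could score positive. Before the main run, stain an adjacent section of each tumour with the primary omitted, where I would expect brown stroma, vessels and necrosis. Then switch to a rabbit antibody validated on mouse receptor with a mouse-adsorbed anti-rabbit polymer, or use mouse-on-mouse detection after confirming that A9E4 recognises the mouse protein. Once omission and isotype controls are clean, score viable tumour cells only, treating the result as ordinal, and corroborate it with Gnrhr in situ hybridisation.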